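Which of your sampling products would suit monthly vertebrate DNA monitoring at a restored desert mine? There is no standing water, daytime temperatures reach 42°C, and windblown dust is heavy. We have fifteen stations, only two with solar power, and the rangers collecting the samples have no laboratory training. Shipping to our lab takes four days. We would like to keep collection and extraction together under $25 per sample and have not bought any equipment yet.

I don't sell products, but I'd use passive dust collectors at all fifteen stations. They need no power, and heavy dust would clog pumped filters.

Mount two dry, sterile 10 cm cotton gauze pads per station in mesh holders about 1.5 m high, under a sunshade to limit UV damage. Skip sticky alternatives, as paraffin gauze can yield fewer species and adhesive plate seals can give off-target PCR bands. Start with one week's exposure each month. Rangers just put on fresh gloves, seal each pad in a prelabelled bag with indicating silica gel, and swap in clean holders. Kept dry and dark, samples should tolerate four days' unrefrigerated shipping. Include a field blank each round.

In the lab, wash one pad in lysis buffer and extract with DNeasy Blood & Tissue, freezing the other as backup. It can recover considerably more vertebrate species from cotton than bead-beating kits, though your heavy dust may need an inhibitor cleanup or a soil kit such as DNeasy PowerSoil Pro. Allow roughly $3 to $5 for collection and $9 to $13 for extraction with cleanup, excluding labour, shipping and sequencing.

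Before buying everything, compare one-week and month-long exposures at three stations, since the longer one saves a trip. Try both kits on paired pads too, and choose by wild species detected. If detections are poor, try battery-powered fan samplers overnight, which usually collect DNA faster but cost more upfront. Your two solar stations would be handy for that trial, but use one method throughout for monitoring.

Windblown DNA can come from beyond the mine, so add burrow entrance swabs or camera traps if you need evidence of animals using the restored ground, especially reptiles, which shed little DNA.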